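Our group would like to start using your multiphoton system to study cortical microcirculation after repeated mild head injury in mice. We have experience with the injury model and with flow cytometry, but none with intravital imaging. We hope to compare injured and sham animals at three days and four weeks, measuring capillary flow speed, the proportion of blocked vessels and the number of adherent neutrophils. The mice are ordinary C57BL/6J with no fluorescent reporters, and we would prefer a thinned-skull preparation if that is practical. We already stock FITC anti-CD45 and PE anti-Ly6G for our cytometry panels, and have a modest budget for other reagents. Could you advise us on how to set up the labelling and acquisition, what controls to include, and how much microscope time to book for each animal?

I would measure flow and blockages with plasma dye alone, then label neutrophils last. Even labelling doses of anti-Ly6G may release capillary stalls, narrowing the gap from shams, which have few to lose. This is uncertain even in amyloid mice, so check it in your injury model (step 5). Higher doses deplete neutrophils. Use separate cohorts for each time point to avoid carryover.

1. Thinned skull is practical to roughly 150 to 250 µm deep. Thin beside the impact site, and practise first, as drilling heat causes inflammation.
2. Give 50 µl of 2.5% 70 kDa FITC-dextran intravenously and excite near 800 nm. Keep mice at 37°C under consistent anaesthesia.
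3. Line-scan about 20 capillaries at 1 kHz or faster. Take repeated stacks covering several hundred segments, defining a blockage beforehand, for example as no movement for five seconds.
4. Inject 1 to 2 µg of azide-free, low-endotoxin PE anti-Ly6G (1A8), and promptly count cells stationary for 30 seconds, bearing in mind that counts may run low. Cytometry stocks usually contain azide. Skip anti-CD45, which is not neutrophil-specific and shares the dextran channel.
5. Include shams with matched anaesthesia and surgery, score blind, and pilot antibody against isotype in injured and sham mice, measuring flow and stalls before and after. If it disturbs adhesion, use rhodamine 6G for total leukocytes and confirm neutrophils histologically.

Book three hours per mouse initially, falling to two with practice, plus an hour for surgery. Start with three pilot mice per group, and expect to need eight to ten.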